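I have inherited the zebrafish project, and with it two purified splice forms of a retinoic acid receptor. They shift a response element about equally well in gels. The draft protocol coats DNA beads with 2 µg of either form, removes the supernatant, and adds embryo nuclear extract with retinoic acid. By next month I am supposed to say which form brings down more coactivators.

Similar gel shifts don't justify equal loading. Recruitment can peak and fall, even below DNA capacity with unbound receptor removed, so 2 µg might make my better recruiter look worse. How often this happens is unknown, so I'll check. I'll take each form through the entire pulldown at twofold steps from 0.06 to 4 µg, alongside receptor-free beads, and blot for an established coactivator of both. Each form gets the lowest input giving near-maximal signal above background. I'll compare them at those inputs, even if they are several-fold apart.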